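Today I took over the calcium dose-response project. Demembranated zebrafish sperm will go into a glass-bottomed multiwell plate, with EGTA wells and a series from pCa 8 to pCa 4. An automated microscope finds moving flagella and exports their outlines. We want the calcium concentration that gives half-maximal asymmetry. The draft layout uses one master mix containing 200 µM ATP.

The top of the curve worries me most. ATP makes these flagella beat faster while reducing how many start, and calcium makes that loss worse. At 200 µM, my pCa 4 wells could be completely still while the EGTA wells look usable. Since the software exports only movers, I would lose the upper end of the curve and misplace its midpoint.

My first plate will therefore cross 50, 100, 150 and 200 µM ATP with EGTA and pCa 4. Every well gets 50 µM ADP to make frequencies less variable. I'll keep the stripped sperm on ice, use them within an hour, and count stationary cells from the raw images.

The master mix gets whichever ATP level leaves the highest proportion beating steadily at pCa 4, even if they are sluggish. I expect roughly 50 µM, but there is little evidence on how that transfers between buffers. If I change the calcium buffering, I'll repeat this plate. In the final figure, I'll plot the proportion beating beneath asymmetry at every pCa.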